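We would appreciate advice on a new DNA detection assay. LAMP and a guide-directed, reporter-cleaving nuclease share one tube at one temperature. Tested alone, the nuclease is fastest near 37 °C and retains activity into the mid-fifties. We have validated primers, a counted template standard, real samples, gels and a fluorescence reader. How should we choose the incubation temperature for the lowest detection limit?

The best setting may lie below both LAMP's customary range and your nuclease's limit, so searching only their overlap can miss it. Each activated enzyme processes many reporters, which makes weak amplification sufficient provided cleavage stays efficient.

Start at the stand-alone limit and descend about 12 °C in 2 °C increments, using the whole mix, around 1,000 copies and matching no-template reactions. Follow background-subtracted reporter fluorescence. Gels and DNA dyes reward yield and favour excessive heat.

Using a set amount of heat-inactivated amplicon, see whether primers, polymerase or their combination depress cleavage, and dilute any that do. Revisit the cooler temperatures with that mix and inputs down to a few copies per microlitre. Adopt the one that reliably detects the least within a fixed time while controls remain negative. Let brightness settle ties, and look further if a boundary wins.

For SfaTnpB with Bst 3.0, anticipate about 48 °C for 40 minutes. Transfer to other enzymes is uncertain, so trust your scan, and check for mispriming with real samples and close non-targets against qPCR.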